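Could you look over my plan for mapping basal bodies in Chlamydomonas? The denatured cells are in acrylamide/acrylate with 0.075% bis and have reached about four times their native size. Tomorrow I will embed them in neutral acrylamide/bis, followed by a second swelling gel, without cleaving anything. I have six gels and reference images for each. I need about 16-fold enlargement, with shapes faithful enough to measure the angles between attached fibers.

Add a radical soak before each remaining casting. Both earlier gels will carry unreacted, network-bound vinyl groups, which can graft onto the next polymer and may skew your angles.

Each time, agitate gently in monomer-free water with 0.2% ammonium persulfate and 0.2% TEMED (37 °C, 2.5 hours) to exhaust those groups. Then remove the initiator with two 30-minute water baths, at 37 °C and then room temperature. Check any labels afterward.

The gain is not well quantified, so leave two gels untreated and compare expansion and distortion against your reference images.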